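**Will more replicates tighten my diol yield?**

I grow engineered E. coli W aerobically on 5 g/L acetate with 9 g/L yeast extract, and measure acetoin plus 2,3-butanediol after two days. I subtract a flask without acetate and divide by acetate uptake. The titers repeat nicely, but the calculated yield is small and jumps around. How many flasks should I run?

Such numbers arise when yeast extract supplies nearly all the diol in both flasks, leaving a difference that is mostly noise. Your control is sound, but neither subtraction nor replication creates conversion.

Drop the extract. Use buffered mineral medium with trace metals, B vitamins, your acetate and about 0.9 g/L aspartate, added just once at the beginning. Favor a host lacking ldhA and adhE, even under aerobic conditions. Continue subtracting the control, and because strains differ, check several aspartate levels, zero included, for the lowest that maintains net output.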